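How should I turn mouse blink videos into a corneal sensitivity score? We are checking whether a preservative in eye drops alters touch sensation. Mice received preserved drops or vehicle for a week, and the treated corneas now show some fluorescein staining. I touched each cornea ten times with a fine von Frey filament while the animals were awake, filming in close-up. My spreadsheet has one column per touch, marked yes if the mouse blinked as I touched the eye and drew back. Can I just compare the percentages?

The words "and drew back" matter, because your yes covers both blinking under pressure and blinking on release. These can move in opposite directions. Early after lacrimal gland removal, rat eyes can respond less during pressure but blink so often on release that the total suggests hypersensitivity. The evidence is limited and may not carry over to preservative-treated mice, so check your footage as follows.

1. Hide the treatment labels and use pilot clips to choose a release window that rarely catches spontaneous blinks. Half a second is an untested starting point. In future sessions, press the central cornea for a consistent time, perhaps one second.
2. Mark the frames where the tip touches and leaves the cornea. A fixed interval from contact will mix the responses whenever the tip comes off early.
3. Record a pressure blink when closure starts between those frames, including a blink that knocks the filament away.
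4. Record a release blink when a fresh closure starts within the release window.
5. Sort the touches into pressure only, release only, both, and neither.
6. For each eye with N valid touches, calculate sensitivity as 100 × (pressure only + both) / N. Calculate the release-only score as 100 × release only / N. Add them for the combined score, and report all three.
7. Confirm that vehicle eyes respond to about half the presses, so that either direction of change is detectable. Score untouched intervals of matching length too, since irritated eyes may blink more anyway.

If release blinks prove rare, your original percentages will barely change. If treatment lowers the pressure score but raises the combined score, describe reduced pressure responses with increased release blinking, and compare with epithelial nerve density if you can. Avoid calling the release blinks pain or artifact, because their cause is unknown.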